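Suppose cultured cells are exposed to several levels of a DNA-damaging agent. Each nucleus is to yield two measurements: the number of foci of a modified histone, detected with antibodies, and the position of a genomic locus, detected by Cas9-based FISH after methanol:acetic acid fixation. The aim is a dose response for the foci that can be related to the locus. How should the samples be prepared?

A focus is counted only if its antigen is present when antibodies arrive and the resulting label remains until imaging. Approximately, then,

observed count = N × a × r,

where N is the methanol-only count, a is the fraction still stainable, and r is the fraction of labelled foci still detectable after later processing.

Acid applied first extracts histones, making a roughly one-third for heavy damage and almost zero for mild damage. Because a depends on dose, no single correction factor restores the curve.

Staining first makes a equal to one. Completed staining also withstands acid, possibly because the antibodies precipitate in place, so r stays near one without a crosslinker.

The sequence follows: use methanol for 5 minutes at −20°C, block, complete primary and secondary staining, refix in 1:1 methanol:acetic acid for 20 minutes at −20°C, wash, and perform FISH at 37°C.

This argument covers counts only. Contrast and colocalization can still fall, so set thresholds on fully processed samples. Evidence for r is limited and inconsistent between laboratories, so estimate it by dividing post-FISH counts by methanol-only counts at each damaging dose.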